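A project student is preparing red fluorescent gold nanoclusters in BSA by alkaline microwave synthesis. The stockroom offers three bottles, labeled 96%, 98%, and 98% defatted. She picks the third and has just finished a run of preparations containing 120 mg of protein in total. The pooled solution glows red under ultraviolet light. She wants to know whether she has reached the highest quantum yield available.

**Which bottle is best as supplied?**
The non-defatted 98% bottle is best. Purity counts most, and retained fatty acids add a little brightness that defatting sacrifices.

**Must she start again?**
No. Promptly adding six equivalents of palmitic acid should improve her yield by about a quarter. She needs 6 × 120 mg × 256/66,400, or 2.8 mg, delivered in ethanol at 15 mg/mL.

**How can she confirm the benefit?**
Evidence across suppliers is lacking, so she should reserve a portion, give it proportionally equal ethanol, and compare yields at matching ages.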